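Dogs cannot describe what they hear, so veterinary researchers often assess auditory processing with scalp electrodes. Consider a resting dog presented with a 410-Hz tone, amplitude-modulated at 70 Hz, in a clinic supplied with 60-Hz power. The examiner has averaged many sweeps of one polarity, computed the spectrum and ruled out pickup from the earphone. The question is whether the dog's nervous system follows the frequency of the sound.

A modulated tone contains its carrier and two sidebands, here 410, 340 and 480 Hz. A normal auditory system may yield a measurable response only at a sideband, so inspecting the carrier alone can miss it. Set aside 480 Hz, which is a mains harmonic. At both 340 and 410 Hz, divide the power by the average of 20 surrounding noise bins. A ratio above 4.05 at either indicates phase locking, at an overall significance level of 0.05. Both must fall short before the response is reported as undetected.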